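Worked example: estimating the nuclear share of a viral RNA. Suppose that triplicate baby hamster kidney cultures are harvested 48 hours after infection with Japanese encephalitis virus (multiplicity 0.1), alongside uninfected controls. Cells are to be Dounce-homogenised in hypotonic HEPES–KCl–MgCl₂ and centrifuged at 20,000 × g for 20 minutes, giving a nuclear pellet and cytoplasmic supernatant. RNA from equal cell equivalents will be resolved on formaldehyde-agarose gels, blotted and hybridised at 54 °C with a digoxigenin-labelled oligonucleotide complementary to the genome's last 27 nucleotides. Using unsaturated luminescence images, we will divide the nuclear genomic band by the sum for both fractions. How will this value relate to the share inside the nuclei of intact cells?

The value will overestimate the share inside nuclei, probably by a large margin, because the pellet contains much more than nuclei.

Nuclei sediment at roughly 500–1,000 × g within a few minutes. Spinning the whole homogenate at 20,000 × g for 20 minutes also brings down mitochondria, unbroken cells and much of the endoplasmic reticulum. That would matter little if the viral genome were mostly free in the cytosol. However, Japanese encephalitis virus translates, replicates and packages its RNA on endoplasmic reticulum membranes, so the contaminating material is exactly where much of the target sits.

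As an illustration, suppose that 2% of the genomic RNA is truly intranuclear and that half of the remainder sediments with membranes. The calculated nuclear share would be 2% + 49%, or 51%. A strong pellet band could appear even if the nuclei contained none. Equal loading, unsaturated images and triplicates make the measurement precise, and uninfected controls check probe specificity, but every infected replicate carries the same bias.

To get closer, pellet the nuclei at about 800 × g, wash them with mild non-ionic detergent and spin them through a sucrose cushion. Check the fractions for calnexin and lamin to track reticulum and nuclei. Because the outer nuclear membrane is continuous with the reticulum, confirm any remaining signal by confocal RNA in situ hybridisation. As designed, the ratio measures only the share of genomic RNA that sediments at 20,000 × g.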